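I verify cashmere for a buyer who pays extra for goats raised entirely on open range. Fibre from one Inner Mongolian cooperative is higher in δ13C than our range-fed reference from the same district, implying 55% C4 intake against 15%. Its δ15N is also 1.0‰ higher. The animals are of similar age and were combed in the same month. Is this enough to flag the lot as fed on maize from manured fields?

Wild C4 herbs can carry higher δ15N than the C3 herbs beside them, by around 2.3‰ in semi-arid northern China and roughly 1–5‰ according to species. Goats browsing saltwort and amaranth could thus resemble goats given manured maize, so hold off on flagging the lot.

Sample both plant types together on unmanured range, weight them by likely intake, and calculate the C4 minus C3 difference. Multiply that by the gap in C4 intake. If nitrogen concentrations differ, first convert each fraction f to fN4 / (fN4 + (1 − f)N3), where N4 and N3 are those concentrations.

Provisionally, 2.3 × (0.55 − 0.15) predicts 0.9‰. Subtracting it leaves only 0.1‰, so range plants could explain your result, though maize is not excluded. Propagate the errors in the offset, diets and fibre means. Even a clear excess could reflect drought, dung on pasture or physiology.

Reports of this offset disagree, so let the cooperative's own plants decide. Until then, repeat the calculation with 1–5‰, zero and a negative value.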